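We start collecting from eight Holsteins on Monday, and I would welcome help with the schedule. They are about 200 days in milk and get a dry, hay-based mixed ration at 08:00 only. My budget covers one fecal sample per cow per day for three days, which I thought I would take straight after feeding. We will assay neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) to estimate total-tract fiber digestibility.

Take each day's sample at 16:00, eight hours after feeding, to get closer to the daily mean. Fecal uNDF240h tends to be lowest during the first four hours and highest at around twelve, and calculated digestibility follows it. Your plan would probably underestimate digestibility on all three days. Use dry matter values in this formula: digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. Support for this hour is modest, so compare it with round-the-clock composites from a few cows when funds allow.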